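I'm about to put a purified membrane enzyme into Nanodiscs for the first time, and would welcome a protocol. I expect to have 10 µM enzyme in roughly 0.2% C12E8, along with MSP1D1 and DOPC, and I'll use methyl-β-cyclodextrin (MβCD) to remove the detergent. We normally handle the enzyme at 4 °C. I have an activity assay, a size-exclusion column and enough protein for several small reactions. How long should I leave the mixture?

Most people would leave it in the cold for hours, reasoning that DOPC stays fluid and extra time will finish the job. But with MβCD and C12E8, cooler assembly yields fewer, less uniform empty discs. With DOPC, yield levels off after about 10 minutes at 30 °C, and a long incubation at 20 °C does no better. Whether loaded discs also suffer in the cold is unsettled, so let a small comparison choose the temperature for your enzyme.

1. Add up all the C12E8, including any in the lipid stock or retained while concentrating the enzyme. Multiply the percentage (w/v) by 18.6 to get mM. A true total of 0.2% is 3.72 mM.
2. Use about 8 MSP1D1 per enzyme, or up to 16 if total detergent proves to be 0.5–1%. Add 33–65 DOPC per enzyme. A workable buffer is 20 mM MES/Tris pH 6.5, 50 mM NaCl and 5 mM MgCl₂, without glycerol.
3. Set aside some starting enzyme. Bring three 100 µl aliquots of the mixture to 4, 20 and 30 °C for 5 minutes.
4. Add equimolar MβCD, which at 0.2% detergent is 3.7 µl of 100 mM stock per aliquot. Mix immediately and incubate for 10 minutes at each temperature.
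5. Spin at 100,000 × g for 20 minutes and run detergent-free size exclusion, both at 4 °C. Compare the height, width and position of the peaks at 280 nm.
6. Resolubilise a sample of each preparation in detergent and compare its activity with that of the starting enzyme.

If all three are poor, recheck the detergent, scaffold and lipid amounts. If a cooler aliquot matches the warm one, or warmth costs activity, take the coolest temperature that gives adequate discs. Otherwise, assemble at 30 °C, allowing 15 minutes when you scale to 1 ml.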